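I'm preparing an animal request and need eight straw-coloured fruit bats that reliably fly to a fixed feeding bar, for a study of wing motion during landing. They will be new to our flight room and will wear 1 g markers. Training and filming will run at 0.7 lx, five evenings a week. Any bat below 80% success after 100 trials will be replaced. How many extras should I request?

An allowance for dropouts assumes that failures reflect individual differences. Your plan, though, has every recruit learning in the same cue-poor setting used for the final measurement. If that setting supplies enough for a rehearsed task but too little for a first encounter, each replacement meets the barrier that stopped its predecessor.

Here, 0.7 lx may be too dim for learning where the bar is. You could exhaust any reasonable reserve while discarding capable animals as poor learners.

In Egyptian fruit bats, few or no naive animals should be expected to qualify within about 100 trials in such light, whereas those taught in a lit room can go on to perform in it. They probably learn the layout by eye. The evidence is modest, and your species, while highly visual, lacks their tongue-click sonar. Both the learning problem and successful transfer therefore need checking in your animals.

Settle the lighting before increasing the request. Start a few bats at about 28 lx, with the bar in its permanent position, and train to 80% success on two consecutive days. Lower the light to 0.7 lx, watch that they still land safely, and retrain to the same mark. A few started at 0.7 lx alongside them should indicate whether the lit stage helps. If it does, give it to every bat, and calculate your extras from the fraction passing both stages.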